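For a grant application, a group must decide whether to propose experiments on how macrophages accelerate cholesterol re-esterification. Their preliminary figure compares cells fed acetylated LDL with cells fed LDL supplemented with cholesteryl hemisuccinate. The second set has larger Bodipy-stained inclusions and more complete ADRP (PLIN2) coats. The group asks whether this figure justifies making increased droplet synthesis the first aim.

**1. Which assumption does the aim depend on?**

It assumes that coated inclusions are cytosolic droplets. Yet hemisuccinate-loaded macrophages can display ADRP around lipid that seems stranded in endolysosomes, upstream of re-esterification. Neither a fuller coat nor a larger size settles the location.

**2. Which experiment should come first?**

Look for a lysosomal membrane on the coated inclusions by adding LAMP-2 as a third channel. Trace intensity across single optical sections, with a cutoff that keeps acetylated LDL droplets negative. Lipid between two LAMP-2 peaks is endolysosomal even when ADRP is present. Only coated inclusions lacking that ring qualify as droplets. Calculate each class's share of Bodipy volume per cell, separating double-positive and unresolved inclusions.

**3. What would justify the aim?**

The group would need increased true droplet volume, supported by mass spectrometry showing cholesteryl esters shifting from the input LDL's linoleate toward oleate. LAMP-2 rings with linoleate-rich esters would point to impaired lysosomal processing instead. Because the misleading coats are not found consistently across laboratories, they should run both checks before committing.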